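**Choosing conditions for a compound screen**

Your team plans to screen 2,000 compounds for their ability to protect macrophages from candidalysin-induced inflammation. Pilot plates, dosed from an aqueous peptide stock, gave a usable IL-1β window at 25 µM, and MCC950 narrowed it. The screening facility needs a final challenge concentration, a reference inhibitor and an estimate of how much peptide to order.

All three choices depend on the peptide being dissolved. Aqueous candidalysin can be mainly suspended microparticles, so you may overorder and select compounds that merely block particle-driven NLRP3 activation. Reconstitute dry peptide at 1 mM in undiluted DMSO, using 302 µL per net mg. Retitrate with matched 1% DMSO, concentrating on 1 µM and lower, and confirm at 200× that microparticles are absent. Base the order on that curve, and keep MCC950 only if it still inhibits. Published experience is mixed, so run one plate with both preparations before committing.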